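Can preparing a sample remove the very thing you came to measure? Flies lacking the protein parkin accumulate a chemical mark on damaged mitochondria. Yet purify their mitochondria by centrifugation and the flies look nearly normal, probably because the swollen, broken organelles end up in fractions that you throw away.

Now take a crab's hormone-storing organs. One molting hormone is concentrated in small regions that tear off during dissection, especially around the molt. An incomplete organ looks as if it has released its store, while an evenly spread control peptide barely changes. In both cases, handling seems to take away an unusual part of the sample, the very part that holds the answer.

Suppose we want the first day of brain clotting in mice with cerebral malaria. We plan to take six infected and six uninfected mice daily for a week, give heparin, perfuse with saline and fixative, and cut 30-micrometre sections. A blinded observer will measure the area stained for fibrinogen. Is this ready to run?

Look at where material leaves the sample. A flush spares whatever is firmly attached, so if attachment comes late in a process, the beginning disappears. Here the outflow corresponds to the discarded fly fractions, and young clots to the crab's easily torn regions. We would tend to date onset too late, perhaps by several days. Our controls cannot warn us, because they have almost no clots to lose.

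The earliest coagula in this model are mobile and transient. They can be seen in living mice around day 3, when perfused sections show little. Flushing probably removes them, and heparin suppresses clotting besides. Unlike a crab organ, a section cannot be inspected for missing pieces, so we need a readout without perfusion. Omit the heparin, inject fluorescent fibrinogen 48 and 24 hours ahead, and record 15–45-minute two-photon movies through thinned skull in both groups. Perfuse afterwards, and report the first moving coagula separately from the first lodged deposits.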